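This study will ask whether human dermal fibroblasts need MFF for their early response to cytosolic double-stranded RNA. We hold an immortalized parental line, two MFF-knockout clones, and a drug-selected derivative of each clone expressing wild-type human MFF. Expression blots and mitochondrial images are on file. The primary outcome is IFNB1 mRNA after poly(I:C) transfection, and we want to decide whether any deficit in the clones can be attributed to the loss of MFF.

Every add-back will be assessed for AMPK-site phosphorylation before its IFNB1 result is interpreted. We will locate our isoform's equivalent of mouse serine 146 and compare phosphorylated-to-total MFF ratios with the parental value. Cells exposed for two hours to 2 mM AICAR or 20 µM compound C will mark the high and low ends.

Stable wild-type Mff can become excessively phosphorylated, sustaining fission without supporting MAVS signaling, so our existing blots and images cannot validate the lines. Evidence is confined to mouse fibroblasts, and this measurement will check its relevance here.

The primary comparison will use unselected knockouts transiently given MFF or empty vector, starting at 1.25 µg per well in six-well plates. Vector-transfected parental cells and unstimulated wells will accompany them. Well-fed cultures will be transfected with 1 µg/mL low-molecular-weight poly(I:C) at about 24 hours and sampled eight hours afterward.

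Rescue requires IFNB1 above the vector knockout and punctate mitochondrial MAVS. Failure of a highly phosphorylated stable line will count as inconclusive, and any replacement line will carry the serine-to-alanine mutant.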